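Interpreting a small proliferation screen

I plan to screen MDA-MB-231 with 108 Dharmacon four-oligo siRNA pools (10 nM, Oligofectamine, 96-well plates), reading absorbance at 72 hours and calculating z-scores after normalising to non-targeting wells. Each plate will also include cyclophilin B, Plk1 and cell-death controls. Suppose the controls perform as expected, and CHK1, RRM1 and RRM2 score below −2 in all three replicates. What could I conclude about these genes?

Timing sets the available signal. Knockdown takes roughly 24 to 48 hours, and MDA-MB-231 doubles in roughly 30 hours, leaving about one to one and a half doublings. Complete arrest would therefore give around 35 to 60% of control signal, and killing would give less. Confluence or saturated absorbance could compress this difference, but that would hide hits, and the working Plk1 and death controls show a usable window.

Off-target silencing also deserves consideration, since it would repeat in every replicate. Each oligo is present at only about 2.5 nM, which reduces seed effects without abolishing them. However, RRM1 and RRM2 are two subunits of the same enzyme, targeted by different sequences, so coincidental toxicity is unlikely. Cellular dNTP pools support only minutes of replication, making growth dependent on continuous ribonucleotide reductase activity, and CHK1 has an established role in protecting replication forks.

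The reasonable conclusion is that all three are real hits whose knockdown reduces growth or viability of MDA-MB-231 under these conditions. Individual oligos and knockdown measurements would be the normal confirmation. The screen does not distinguish arrest from death or show that the dependence is specific to cancer cells.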